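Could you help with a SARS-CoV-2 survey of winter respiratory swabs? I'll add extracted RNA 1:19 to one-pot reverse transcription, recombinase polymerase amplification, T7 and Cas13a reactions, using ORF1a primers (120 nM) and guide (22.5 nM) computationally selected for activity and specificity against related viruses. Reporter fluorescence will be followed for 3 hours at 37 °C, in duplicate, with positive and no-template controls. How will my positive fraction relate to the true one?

A misleading survey with perfect controls would have to arise from something in the swabs that neither control contains. In winter, an obvious candidate is RNA from the seasonal coronaviruses OC43, HKU1, 229E and NL63.

To inflate the count, that RNA would need to be amplified by both primers and then match the Cas13a guide well enough to activate it. Recombinase amplification tolerates some mismatches, but the guide provides a separate check. These viruses are substantially divergent from SARS-CoV-2 in ORF1a, and the sequences were selected against related viruses. If 10% of swabs contained a seasonal coronavirus, one in ten of those would have to cross-react to add a single percentage point. That is unlikely with this design, and a few known seasonal coronavirus specimens would readily confirm it.

The other blind spot is a true infection that supplies too little RNA, since a strong positive control says little about the detection limit. At 1:19, a 20 µL reaction receives only 1 µL of extract, and one-pot assays typically need roughly tens to hundreds of copies. Most acute, symptomatic infections exceed that by orders of magnitude, while very early, late or poorly sampled ones may not. Extraction removes most inhibitors, and three hours gives weak reactions time to develop. This should trim the count modestly without distorting the overall picture.

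The positive fraction should therefore track the true SARS-CoV-2 fraction closely, running somewhat below it because of low-load specimens, with no meaningful inflation from other coronaviruses. As a rough illustration, 90% sensitivity and near-perfect specificity would turn a true 10% into about 9%. The survey can go ahead as planned, and RT-qPCR on a subset of positives and negatives would supply the correction if an exact prevalence is needed.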